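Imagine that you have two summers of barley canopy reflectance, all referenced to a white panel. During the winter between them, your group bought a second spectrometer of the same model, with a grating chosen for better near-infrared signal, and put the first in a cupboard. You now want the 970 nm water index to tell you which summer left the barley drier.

Get the old instrument out first. A different grating can shift this index even after white referencing, so subtracting the yearly means mixes weather with hardware. Aim both instruments at the same plots at the same moment, covering wet through dry barley. Calculate old minus new for each plot. If that gap is steady across the range, add its average to the second summer's values. If it trends, convert them by Deming regression. Confirm agreement on fresh plots, and believe only a seasonal difference larger than your calibration and sampling uncertainty combined.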